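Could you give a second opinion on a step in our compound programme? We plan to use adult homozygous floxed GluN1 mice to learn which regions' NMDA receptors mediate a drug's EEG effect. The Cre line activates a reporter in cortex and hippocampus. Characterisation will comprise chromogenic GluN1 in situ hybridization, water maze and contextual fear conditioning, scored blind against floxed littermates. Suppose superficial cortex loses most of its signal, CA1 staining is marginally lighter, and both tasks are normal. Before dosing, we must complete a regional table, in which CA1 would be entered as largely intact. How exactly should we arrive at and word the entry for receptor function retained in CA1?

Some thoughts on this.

What does the reporter tell me? It shows that Cre has been active in hippocampus. Floxed loci recombine with different efficiencies, so it cannot tell me how many cells lost both GluN1 copies.

Does the stain settle that? The cortical loss shows that the probe can detect deletion. But what does colour development do besides revealing the probe? It amplifies the signal and deposits a precipitate that saturates. CA1 has tightly packed cell bodies rich in GluN1 message. A section developed long enough to show cortex well may be near its ceiling there. Stained cells also overlie and hide negative neighbours. Marginally lighter CA1 could therefore mean a small loss or a large one. Blind scoring cannot recover that information, and message is not receptor current anyway.

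Do the normal tasks rescue the entry? Not reliably. Both can survive substantial loss of CA1 NMDA receptors, depending on training and on which cells are spared. A drug's EEG effect may have a much smaller margin.

Would an error matter? Yes. If the drug effect vanished, you would credit cortex when CA1 might be responsible. I cannot say that CA1 is badly depleted, but I think the risk is substantial.

So I would base the entry on one direct measurement. Record evoked NMDA to AMPA current ratios in CA1 pyramidal cells from mutants and floxed littermates at dosing age. Sample without regard to reporter status, and confirm the NMDA component with AP5. Count cells lacking it, and use animals as the statistical unit.

For now, write: "CA1: Cre reporter positive; GluN1 mRNA staining marginally lighter by a nonquantitative method; receptor function undetermined." After recording, write: "CA1 synaptic NMDA to AMPA ratio X% of control, with confidence interval; NMDA current undetectable in Y of Z cells from N mice." Use "largely intact" only if those numbers support it.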